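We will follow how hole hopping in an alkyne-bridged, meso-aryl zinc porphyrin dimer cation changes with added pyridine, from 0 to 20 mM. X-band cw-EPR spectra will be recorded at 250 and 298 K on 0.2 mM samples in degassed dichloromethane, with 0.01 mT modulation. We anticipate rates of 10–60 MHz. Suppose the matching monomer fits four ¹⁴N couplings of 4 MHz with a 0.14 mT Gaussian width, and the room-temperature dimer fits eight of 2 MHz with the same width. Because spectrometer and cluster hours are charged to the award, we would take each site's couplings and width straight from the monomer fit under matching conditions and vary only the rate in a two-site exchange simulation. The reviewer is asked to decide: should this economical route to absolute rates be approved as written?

I see little trouble in the acquisition. The modulation is far below the linewidth, and at 0.2 mM even diffusion-limited encounters, at a typical 10¹⁰ per molar per second, occur at only about 2 MHz. Pyridine and temperature could alter the couplings, but matching monomer spectra address that. The halved nitrogen coupling also supports transferring those couplings to the dimer.

What about the rate? Slow hopping gives me the monomer spectrum, and very fast hopping gives an averaged one that no longer depends on rate. Eight couplings of 2 MHz put the room-temperature dimer near the fast end, where the rate comes from a small residual broadening. Everything then depends on the width I assign to the fully averaged spectrum.

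That width is 0.14 mT, or about 3.9 MHz, in the monomer. A Gaussian shape in a meso-aryl porphyrin suggests unresolved proton couplings. If so, hopping averages them just as it does the nitrogens, and their contribution falls by √2, to about 0.10 mT. Faster hopping would thus narrow the very width that the proposal holds fixed.

Does the unchanged dimer width reassure me? It could mean that the width isn't hyperfine in origin and hopping is too fast to measure. It could equally mean that proton narrowing is offset by exchange broadening at a finite rate. A simulation with a fixed Gaussian would read both as nearly infinitely fast, and could fit well either way. The bias would also vary with rate, risking distortion of the pyridine trend.

I would not approve this as written. I'm confident the ambiguity matters, although the proton contribution is inferred. I would require the monomer's proton couplings to be determined, for example by ENDOR, and included in the exchange simulation, with only lower bounds reported wherever spectra match the fast limit.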